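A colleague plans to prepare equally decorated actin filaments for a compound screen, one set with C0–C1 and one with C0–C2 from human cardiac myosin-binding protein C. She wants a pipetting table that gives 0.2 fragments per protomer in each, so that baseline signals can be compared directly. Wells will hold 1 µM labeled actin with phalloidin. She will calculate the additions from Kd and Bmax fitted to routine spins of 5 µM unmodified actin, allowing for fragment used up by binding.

The table needs a different source, because these additions may not give equal decoration. On dilute, labeled, stabilized filaments, C0–C1 reaches only about half the occupancy that such constants predict, while C0–C2 is on target below 10 µM. One set of wells could therefore carry far less fragment, and its smaller signal would be mistaken for weaker action. Allowing for depletion is sound arithmetic, but she should not expect it to close this gap, whose cause remains unknown.

She should cosediment a concentration series of each fragment using the wells' own actin concentration, label, phalloidin, buffer and temperature. A volume of 200 µl gives a workable pellet. She can then plot bound fragment per protomer against added fragment and find where each curve reaches 0.2.

The gap is known for rabbit skeletal actin at pH 8.0, 100 mM NaCl and 25 °C. Drawing her calculated curves on the same plot will show whether it appears in her screening buffer. Simply doubling the C0–C1 is no substitute. The screen should go ahead with additions read from the measured curves.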